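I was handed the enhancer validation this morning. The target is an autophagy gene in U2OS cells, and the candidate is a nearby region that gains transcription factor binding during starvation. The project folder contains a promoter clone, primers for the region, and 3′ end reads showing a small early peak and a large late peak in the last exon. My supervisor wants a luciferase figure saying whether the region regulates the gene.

That small early peak makes me suspect a weak proximal polyadenylation site. If the region improves cleavage there, it could produce more mature message at the same transcription rate. I would never see that with our stock vector, whose SV40 site catches virtually every transcript anyway.

So I need four plasmids, all driven by the autophagy promoter: SV40 without the region (A) and with it (B), and the proximal site without it (C) and with it (D). I must leave no SV40 site behind in C and D. I'll use about 100 base pairs, keeping the elements on either side of the cleavage position, since the full UTR would bring in decay effects.

After equimolar transfection and normalization, I'll plot B/A for transcription, (D/B)/(C/A) for processing, and D/C to see whether output actually rises. The precedent is slim, so I'll believe a processing effect only if read-through drops while stability and the start site hold steady.

I also need the real locus. I'll delete the region and measure total mRNA and the long-to-total ratio in fed and starved cells, because an isoform shift might appear only during starvation.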